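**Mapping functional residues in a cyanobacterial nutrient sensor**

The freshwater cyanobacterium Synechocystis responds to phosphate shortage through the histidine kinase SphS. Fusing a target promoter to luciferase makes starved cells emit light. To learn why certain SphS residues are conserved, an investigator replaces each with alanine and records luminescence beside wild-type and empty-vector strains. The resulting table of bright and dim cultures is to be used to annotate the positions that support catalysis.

Measure autophosphorylation directly before annotating any position as dispensable. Once enough regulator is phosphorylated to activate the promoter fully, further kinase activity adds no light. A bright culture can thus contain a very poor enzyme, which neither replication nor immunoblotting will identify.

Begin with the bright mutants. Purify them alongside wild type and a control with alanine at the phosphoaccepting histidine. Expose equal quantities to [γ-32P]ATP for several times within the wild-type linear range, because prolonged reactions can obscure differences. Resolve the samples by SDS-PAGE, measuring label by autoradiography and protein by Coomassie staining. Perform at least three repeats.

The rate is the slope of background-corrected label per protein against time, and relative activity is the mutant rate divided by the wild-type rate. A cutoff of 0.5 is arbitrary but serviceable if wild-type preparations stay well above it. A bright mutant whose confidence interval lies below the cutoff, and whose protein is not aggregated, identifies an important residue masked in vivo. A position is dispensable under the tested conditions only when both assays are normal.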